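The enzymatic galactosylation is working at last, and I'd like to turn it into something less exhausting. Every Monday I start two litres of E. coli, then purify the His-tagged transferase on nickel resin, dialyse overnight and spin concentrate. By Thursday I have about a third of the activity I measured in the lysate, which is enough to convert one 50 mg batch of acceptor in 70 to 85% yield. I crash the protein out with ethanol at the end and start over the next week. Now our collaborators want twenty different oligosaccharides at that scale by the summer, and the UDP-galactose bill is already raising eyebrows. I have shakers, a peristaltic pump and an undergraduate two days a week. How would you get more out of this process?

I'd stop purifying every week and make one large batch of enzyme. Your lysate has three times the activity you finish with, so about 14 litres should cover twenty reactions. Have your undergraduate grow that plus some spare, and freeze assayed, single-use portions of cleared lysate with 10% glycerol at -80 °C.

First test a thawed portion on 1 mg of acceptor, watching by TLC overnight, because lysate can degrade both donor and product. BL21(DE3) has beta-galactosidase, so a lacZ-negative host is preferable. If degradation appears, bind the enzyme to nickel resin, wash, and use the resin directly as the catalyst. Rock it gently, filter and reuse it while activity lasts, washing thoroughly between acceptors. Recirculating with your pump also works, but tubes are easier to run in parallel.

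To cut the donor bill, use 1.2 to 1.5 equivalents of the much cheaper UDP-glucose with the epimerase GalE, which expresses easily in E. coli. Add alkaline phosphatase to remove inhibitory UDP. If that still costs too much, sucrose synthase with GalE regenerates donor from sucrose and catalytic UDP, but leave out the phosphatase.

Screen all twenty acceptors at small scale, then run the good ones four or five at a time, giving sluggish ones more enzyme and time.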